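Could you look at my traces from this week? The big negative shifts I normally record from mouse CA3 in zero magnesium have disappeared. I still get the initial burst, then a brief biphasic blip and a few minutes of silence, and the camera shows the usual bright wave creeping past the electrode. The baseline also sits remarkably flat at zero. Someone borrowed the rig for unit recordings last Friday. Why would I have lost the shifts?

Your amplifier has most likely been left AC coupled or high-pass filtered after Friday's unit recordings. I'm going on your description, but the bright wave and minutes of silence say spreading depolarization is still happening. A high-pass filter removes the sustained shift, leaves a blip from its onset and recovery, and holds the baseline at zero.

1. Check the amplifier first. Set the coupling to DC and turn off the high-pass filter and any continuous auto-zero. Even a 0.1 Hz cutoff will remove most of the shift.
2. Check the acquisition software for a digital filter or baseline subtraction, and compare the settings with an older file.
3. Check that the headstage and cables haven't been moved to an AC-only amplifier or output.

To confirm the fix, apply a 10 mV step at the headstage input for 30 seconds. It should stay square. If it decays to zero, there is still a filter in the path. Null the electrode offset and restore your usual gain too, since a gain set for units will clip the shifts.

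If only the display was filtered, this week's raw data are intact. Otherwise, the recordings still give you incidence and timing, and the movies give you speed, but don't use them for shift amplitude or duration.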